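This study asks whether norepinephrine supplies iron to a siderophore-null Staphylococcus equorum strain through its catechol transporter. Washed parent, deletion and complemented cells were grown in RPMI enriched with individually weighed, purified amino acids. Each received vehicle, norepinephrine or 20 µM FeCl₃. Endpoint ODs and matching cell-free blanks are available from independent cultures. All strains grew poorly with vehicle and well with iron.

The vehicle wells will serve as the ligand-free baseline. Such a baseline is doubtful when a medium contains casamino acids, since that hydrolysate can bring catechol-like iron carriers that feed the parent and leave the mutant behind. The enrichment here consists of purified amino acids, and poor growth with vehicle agrees with the absence of a useful carrier. The standard analysis therefore applies.

We will subtract the matching blank from every reading and average technical replicates within each culture. For each strain and culture, the gain will be the corrected OD with norepinephrine minus the corrected OD with vehicle. The primary contrast will be the parent's gain minus the deletion strain's gain, reported with a 95% confidence interval based on independent cultures.

We will attribute uptake to the transporter if the gain shrinks after deletion and returns with complementation. The FeCl₃ wells will be shown alongside to document that every strain can grow when iron is plentiful. No medium change or additional titration is planned.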